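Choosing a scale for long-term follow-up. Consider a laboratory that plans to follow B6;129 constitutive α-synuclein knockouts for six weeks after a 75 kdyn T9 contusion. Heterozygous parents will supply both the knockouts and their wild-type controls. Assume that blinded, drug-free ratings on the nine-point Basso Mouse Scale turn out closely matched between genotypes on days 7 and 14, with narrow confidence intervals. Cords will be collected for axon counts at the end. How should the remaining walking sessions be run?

Run them in the ordinary way. Extra testing becomes useful when knockouts lag behind controls, as happens in this line after this injury, by about two points and despite better axon survival just above the lesion centre. Rescoring after the dopamine agonist SKF-81297 then exposes unused stepping capacity. Here, however, true littermates match at both early sessions, so this colony presents no gap to investigate, whatever accounts for it elsewhere. Continue blind scoring without the drug, draw the recovery curves from those ratings, and count axons as planned.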